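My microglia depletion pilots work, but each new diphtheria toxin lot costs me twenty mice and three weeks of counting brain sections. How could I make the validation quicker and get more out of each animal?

Move the lot comparison into cell culture, and use mice only to confirm the dose.

1. Compare old and new lots on Vero cells, which are naturally sensitive. Run ten threefold dilutions from about 10 ng/ml in triplicate, and read viability at 48 to 72 hours. IC50s within twofold justify trying your usual dose.
2. Confirm in about eight mice: three per lot and two toxin-treated, DTR-negative littermates to catch nonspecific toxicity. Collect at your established nadir, with pass criteria set beforehand, and titrate only if the lot fails.
3. Split each saline-perfused brain. Use one hemisphere for same-day flow cytometry (CD11b, CD45, Ly6C, viability dye and counting beads), and fix the other. Bank plasma and spleen to check systemic effects.
4. With Tmem119 or Cx3cr1 drivers, take lung too, as its interstitial macrophages express both. In constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice, systemic toxin kills them even at doses that spare microglia. Other lines may differ, so check yours once, counting them separately from alveolar macrophages. Sample a day after dosing, since they can recover within a week.
5. Automate the histology in QuPath or Fiji, using three or four matched sections per mouse. Nuclear PU.1 alongside Iba1 makes segmentation easier, and your old hand counts provide a benchmark. This alone will do for the brain if flow isn't routine for you.

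That should take about a week once dosing ends. The biggest saving, though, is validating less often, so ask the supplier to reserve stock while you test, then buy enough for a year or two. Store single-use aliquots at minus 80 °C, keeping some as the reference for your next comparison.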